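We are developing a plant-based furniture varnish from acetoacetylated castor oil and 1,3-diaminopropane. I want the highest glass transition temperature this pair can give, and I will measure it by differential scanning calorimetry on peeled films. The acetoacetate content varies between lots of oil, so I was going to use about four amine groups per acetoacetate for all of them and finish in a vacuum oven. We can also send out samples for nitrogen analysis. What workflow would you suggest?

Most people would start as you propose, adding plenty of amine, pumping off the remainder and confirming cure by nitrogen content. Long diamines tolerate such overfeeding and reach a steady Tg. Yours is likely to lose Tg, because a molecule that has reacted only once can curl back onto its enamine. The resulting six-membered aminal appears to withstand hot vacuum, and it retains nitrogen without tying oil molecules together.

Instead, determine the acetoacetate content of every lot, for example by quantitative NMR. For each millimole, weigh 0.50–0.60 mmol of diamine, or about 37–44 mg. That supplies 1.0–1.2 amine groups per site.

Support for the mechanism comes from a different polyol, so locate your own optimum. Cast one lot at small increments from 1 to 2.5, with a long diamine as a control, and record Tg and transition width after stripping. Compare solvent swelling to judge the networks, since nitrogen may look right on both sides of the maximum. Infrared will be less decisive, because the oil's own esters overlap the diagnostic band at 1739 cm⁻¹.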